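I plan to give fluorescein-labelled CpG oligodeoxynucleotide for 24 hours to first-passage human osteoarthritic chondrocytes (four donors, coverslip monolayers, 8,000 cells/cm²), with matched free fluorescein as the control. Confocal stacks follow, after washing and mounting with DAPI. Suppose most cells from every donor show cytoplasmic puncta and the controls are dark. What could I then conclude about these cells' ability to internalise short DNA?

Let's start with what could make a green dot. Osteoarthritic chondrocytes can contain autofluorescent granules, but those would also appear in our controls at the same settings. Oligo stuck to the surface could look punctate, but confocal stacks should separate that from dots within the cell body, particularly in orthogonal views at the level of the nucleus.

Next, we are following the label, and nucleases have 24 hours to work. Could the cells be collecting only released dye? Dark free-fluorescein controls argue against that. Labelled fragments remain possible, but to overturn our reading, essentially all the signal would have to come from DNA destroyed before entry. That is unlikely with the usual phosphorothioate CpG backbone, though degradation matters more with phosphodiester DNA. Breakdown after entry would still mean uptake had happened.

We might also wonder whether removing the cartilage matrix creates the result. That dense, negatively charged matrix can restrict DNA's access, so it would matter greatly for predicting delivery into a joint. But we are asking whether these cultured cells can take up DNA that reaches them, and the monolayer tests that directly.

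So we could conclude that most first-passage osteoarthritic chondrocytes from all four donors can internalise this short DNA without a transfection reagent, most likely into endosomes and lysosomes. We should name the sequence and backbone when reporting it, since efficiency varies with chemistry. Escape into the cytosol, TLR9 signalling and uptake within intact cartilage would each need separate evidence.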